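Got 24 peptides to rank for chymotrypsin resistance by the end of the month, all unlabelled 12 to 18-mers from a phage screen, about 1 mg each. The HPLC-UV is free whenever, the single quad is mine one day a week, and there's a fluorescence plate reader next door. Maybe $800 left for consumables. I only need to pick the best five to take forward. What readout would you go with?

I'd use HPLC-UV at 214 nm and follow parent loss. It needs no labels, and you have unlimited access.

Digest 50 to 100 µM peptide at 37°C in 50 mM Tris, pH 7.8, with 10 mM calcium chloride. Pilot three peptides at 1:100 enzyme to peptide by weight, adjusting until about half survives 30 minutes. Use TLCK-treated chymotrypsin so contaminating trypsin doesn't skew the ranking.

Quench into 1% TFA at 0, 15, 60 and 240 minutes, and include a no-enzyme control at 240. That's 120 injections, about 40 hours at 20 minutes each.

Repeat the best eight in duplicate, using your single quad day to confirm the surviving peaks are intact parent, since clipped products can coelute. Use MS quantitation for any that won't resolve.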